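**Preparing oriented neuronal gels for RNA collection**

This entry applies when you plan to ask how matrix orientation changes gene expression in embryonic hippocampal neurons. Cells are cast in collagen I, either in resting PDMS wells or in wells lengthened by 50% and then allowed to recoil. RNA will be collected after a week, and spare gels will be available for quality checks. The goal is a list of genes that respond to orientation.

1. Fill dopamine-coated wells with ice-cold, neutralized 2.5 mg/ml collagen containing 2–4 million cells/ml. Have the stretch running across the intended axis, because fibrils align perpendicular to it.
2. **Allow recoil after about five minutes at room temperature.** Waiting 30 minutes for a firm gel leaves few neurons by day 3. Expression differences could then reflect cell loss and be wrongly credited to orientation.
3. Incubate for 30 minutes at 37 °C to complete setting, then add medium.
4. Image labelled fibrils in a spare gel before recoil and after setting, because gelation speed varies. No fibrils beforehand means you were early, and long, buckled ones afterwards mean you were late.
5. Give resting wells the same short hold. Controls that wait a long time could disguise a loss.
6. Compare spare gels from both groups on day 3 by live/dead staining and a metabolic assay, since even failing cultures stain well at two hours. Collect RNA only from batches whose survival is confirmed at this point.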